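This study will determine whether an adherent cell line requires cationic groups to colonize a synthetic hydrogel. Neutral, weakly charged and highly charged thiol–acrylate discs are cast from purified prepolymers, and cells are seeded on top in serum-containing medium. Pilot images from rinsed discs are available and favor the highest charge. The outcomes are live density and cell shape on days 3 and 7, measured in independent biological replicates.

A direct comparison of rinsed discs could credit charge with an order-of-magnitude advantage that disappears after thorough cleaning. Leachable residues probably suppress attachment, most severely where charge is low. Support for this is limited, so we will test it here.

Each formulation will be either rinsed only or dialyzed after curing against excess water, changed daily for several days, with the duration extended until neutral-gel counts plateau. Dialyzed discs and an undialyzed control set will receive 70% ethanol for one hour. All will be washed, equilibrated and seeded together, alongside tissue culture plastic.

The primary analysis will test the charge-by-purification interaction on live density by two-way ANOVA, using biological replicates. We will report the cationic-to-neutral ratio for each treatment. A fall toward one, driven by neutral gels improving, will mean that a cationic network is not required.

Secondary analyses will cover attachment after a few hours, spread area and circularity (4π × area/perimeter²), since cells can remain rounded after counts recover. Stiffness and swelling in PBS will be rechecked for signs of ester hydrolysis.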